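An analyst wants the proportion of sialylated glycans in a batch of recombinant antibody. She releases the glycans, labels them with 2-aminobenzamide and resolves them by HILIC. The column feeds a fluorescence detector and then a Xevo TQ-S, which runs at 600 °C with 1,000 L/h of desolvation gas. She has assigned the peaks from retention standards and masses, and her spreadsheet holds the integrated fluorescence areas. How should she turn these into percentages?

The calculation follows from what happens to a molecule before it is counted.

1. Let n(i) be the amount of glycan i injected. Each labeled molecule carries one fluorophore, whose response is nearly independent of the glycan. Within the linear range, the area is therefore A(i) = c × n(i), with a common constant c.

2. Allow for damage before detection. If a fraction F of a sialylated parent loses a sialic acid, its signal falls to c × n(i) × (1 − F), and a smaller form appears. Simple normalization then understates the parent.

3. Ask when F matters. It matters when areas come from ions made by heated electrospray, as in glycopeptide MRM. Loss there can depend on desolvation temperature, gas flow and, less strongly, capillary voltage, even when cone voltage has no effect. One would vary those three together to minimize F = D/(D + P), where P and D are the parent and desialylated areas at the parent's retention time.

4. Locate the detector that supplied these areas. They are fluorescence areas, recorded while the glycans were still in solution, upstream of the source. Nothing that happens in the spray can change them, so the source contributes no loss to step 2, and A(i) = c × n(i) stands.

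5. Sum over all glycan peaks, excluding free label and anything present in the blank. This gives ΣA = c × Σn.

6. Divide to cancel c. The molar percentage of glycan i is 100 × A(i)/ΣA.

7. Add the percentages of all peaks bearing at least one sialic acid, counting each peak once.

Ordinary area normalization is thus the right calculation. She can report the sum from step 7 after her usual system suitability checks, leaving the source settings as they are.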